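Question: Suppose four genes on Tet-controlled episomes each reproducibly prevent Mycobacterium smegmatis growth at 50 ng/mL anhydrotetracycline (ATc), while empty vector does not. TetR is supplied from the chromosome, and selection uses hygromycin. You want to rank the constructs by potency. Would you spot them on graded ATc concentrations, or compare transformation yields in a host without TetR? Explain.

Model answer: Induction supplies a limited stimulus, and any such assay can miss responders whose thresholds lie above its range. Because ATc may relieve TetR repression incompletely, an inhibitor requiring abundant protein can pass as harmless until it is transformed into repressor-free cells.

That error needs a gene whose threshold induction cannot reach. All four of these already stop growth when induced, so none is being missed. Transformation without TetR would probably give almost no colonies for any of them, leaving nothing to rank.

Use graded induction. Spot tenfold dilutions on agar containing 0 to 50 ng/mL ATc, with several intermediate doses and empty vector throughout. Rank the constructs by the lowest dose that reproducibly inhibits growth.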